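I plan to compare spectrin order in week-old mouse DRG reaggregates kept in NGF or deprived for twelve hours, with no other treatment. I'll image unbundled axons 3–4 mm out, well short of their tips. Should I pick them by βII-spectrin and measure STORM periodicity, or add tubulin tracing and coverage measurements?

Weak periodicity near the cell bodies is the usual worry, but your distal sampling avoids it.

You would be finding objects through the very stain you're assessing. That misleads when injury removes the stain, as when dying cells infected with a fluorescent virus go dark and get counted as uninfected. In these axons, 10 µM jasplakinolide creates that problem: most regions stay periodic while some lose spectrin, so coverage needs its own measurement.

Your only treatment, however, is twelve hours of withdrawal, which disorders spectrin without changing its intensity or coverage. Affected axons remain just as visible. Take the first option. Bin localizations at 10 nm, autocorrelate 1,900 nm segments, average per axon, and compare the peak near 190 nm minus the trough near 95 nm.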